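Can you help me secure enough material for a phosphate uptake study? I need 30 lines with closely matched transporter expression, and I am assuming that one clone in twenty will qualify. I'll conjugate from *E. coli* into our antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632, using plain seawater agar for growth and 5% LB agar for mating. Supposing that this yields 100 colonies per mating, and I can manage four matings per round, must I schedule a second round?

One round should suffice if you change the growth plates. You need about 30 × 20 = 600 colonies, and your plan supplies 400.

Raise the diatoms for four days on half-strength L1 agar containing 5% LB, then mate at your usual density, still on LB. For CCMP 632 kept on antibiotics, this more than doubles colonies per cell as well as the harvest. Your assumptions then give roughly 800 colonies and 40 suitable lines, although your plasmid may shift the exact gain. Schedule one round of four matings with LB-grown recipients.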